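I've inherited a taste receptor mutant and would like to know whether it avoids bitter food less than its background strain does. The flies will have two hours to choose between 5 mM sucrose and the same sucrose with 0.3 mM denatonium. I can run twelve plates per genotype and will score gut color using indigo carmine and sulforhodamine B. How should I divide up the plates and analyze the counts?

The usual first choice is a balanced dye swap, and it is right for your experiment. You would give it up if the test compound obscured a label, as papaverine can with indigo carmine, making flies seem to avoid food they actually ate. You are using denatonium, for which that loss of blue was not reported.

For each genotype, make six plates with denatonium in red and six with it in blue, putting the other dye in the plain sucrose. Use 0.5 mg/mL sulforhodamine B and 0.25 mg/mL indigo carmine, alternate the food positions, and test both strains in the same sessions.

Translate the colors into foods eaten, then calculate (denatonium only − plain only)/(denatonium only + plain only + both) per plate. Report the share of all flies with any color, and exclude plates where it is under half. Average the two dye arrangements equally so that color preference cancels. If the mutant avoids denatonium less, its index will be less negative than that of the background strain.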